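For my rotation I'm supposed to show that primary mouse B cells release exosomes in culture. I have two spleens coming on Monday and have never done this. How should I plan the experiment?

I'd stimulate the B cells for three days, collect vesicles by ultracentrifugation and blot for vesicle markers. Resting B cells release little and die quickly, so stimulation gives you the best chance. Keep the spleens separate as two biological replicates.

Before Monday, book the ultracentrifuge, get trained on it and check that your antibodies recognize mouse proteins. Buy EV-depleted serum, or spin medium containing 20% serum overnight at 100,000 × g, then filter and dilute the supernatant.

- On Monday, mash each spleen through a 70 µm strainer and purify B cells by magnetic negative selection. Expect 20 to 40 million per spleen, and check CD19 purity by flow.
- Seed at 1 million/mL in RPMI with 10% depleted serum, glutamine, antibiotics and 50 µM mercaptoethanol. Add 5 µg/mL stimulatory anti-CD40 and 20 ng/mL IL-4, or use 10 µg/mL LPS as a cheaper alternative. Incubate an equal volume of cell-free medium as your blank.
- On Thursday, record cell counts and viability, aiming for at least 80% because dying cells shed vesicles too. Save some cells for lysate.
- Spin at 4°C, keeping the supernatant after 300 × g for 10 minutes, 2,000 × g for 20 and 10,000 × g for 30. Pellet vesicles at 100,000 × g for 90 minutes, wash in PBS and resuspend in 50 µL. Mark where the pellet should be, as it will probably be invisible.
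- Blot vesicles, blank and lysate for CD81 (non-reducing), TSG101 and calnexin. Save 10 µL for particle tracking and electron microscopy.

You want CD81 and TSG101 in the vesicles, little or no calnexin, a clean blank and particles around 50 to 150 nm. If signals are weak, pool the preparations and try MHC class II, which is usually abundant. Call them small extracellular vesicles in your report, since these tests don't establish the endosomal origin that defines exosomes.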